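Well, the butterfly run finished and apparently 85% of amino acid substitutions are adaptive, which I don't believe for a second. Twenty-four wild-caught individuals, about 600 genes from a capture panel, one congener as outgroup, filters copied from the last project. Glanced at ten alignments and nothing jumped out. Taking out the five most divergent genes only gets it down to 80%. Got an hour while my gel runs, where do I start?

Start with the four pooled counts (Dn, Ds, Pn, Ps) before and after filtering. My bet is that the inherited filters are distorting them. Check that polymorphism and divergence use the same callable sites, and that masked or missing bases aren't counted as fixed differences.

An alpha of 0.85 means Dn/Ds is nearly seven times Pn/Ps, so see which looks odd. Per site, roughly 0.1 to 0.2 would be unsurprising for either.

If dN/dS is high, translate all the outgroup sequences and count internal stops, since frame or strand errors can hide in tidy alignments. If pN/pS is tiny, check that noncoding flanking SNPs aren't being scored as synonymous. If both look plausible, hand-count one gene against the script, then bootstrap by gene.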